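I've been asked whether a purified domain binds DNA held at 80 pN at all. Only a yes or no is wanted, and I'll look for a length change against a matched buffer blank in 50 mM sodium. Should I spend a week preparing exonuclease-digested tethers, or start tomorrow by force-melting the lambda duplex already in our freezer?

The melted duplex keeps a loose strand next to the stressed one, and linking such a pair relieves the stretch on the first. Some proteins probably do this, shortening the tether by about 0.05 nm/nt at this force while compacting nothing. If I were measuring wrapping, I'd need that calculation and a true single strand.

But I'm only asking about binding, and the domain can't link strands without binding them. Whether a shortening comes from linking or bending, the answer is yes. A flat trace would be inconclusive on either substrate. I'll use the lambda duplex tomorrow, and score a reproducible change relative to the blank as binding.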